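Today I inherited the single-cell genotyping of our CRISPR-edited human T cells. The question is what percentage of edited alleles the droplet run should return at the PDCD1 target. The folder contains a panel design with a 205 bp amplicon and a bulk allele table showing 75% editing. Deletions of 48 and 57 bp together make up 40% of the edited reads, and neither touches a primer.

Each genotype comes from amplifying one cell's DNA in a droplet, sequencing the products, and filtering out weakly supported alleles. In short amplicons, deletions beyond roughly 40 bp can go missing along that route even though both primers can bind. I therefore cannot promise 75%. My working figure is the bulk small-indel frequency, 0.75 × (1 − 0.40) = 45%, which describes what gets detected rather than true editing. The effect has little published support so far. Running both assays on the same cells and overlaying their deletion sizes will tell me whether I can raise that figure.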